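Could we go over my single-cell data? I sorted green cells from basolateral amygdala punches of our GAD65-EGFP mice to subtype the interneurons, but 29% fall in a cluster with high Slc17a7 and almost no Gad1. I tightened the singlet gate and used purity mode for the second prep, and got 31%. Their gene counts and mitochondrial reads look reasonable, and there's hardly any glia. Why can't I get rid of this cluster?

They're most likely real principal neurons that express EGFP. Although GAD65-EGFP is selective for interneurons in cortex, roughly a third of its green cells in the basolateral amygdala appear to be excitatory, which fits both your preps. Stricter sorting can't remove cells that really are green. Doublets or interneurons with ambient RNA should retain Gad1, and purity mode should have reduced bystanders.

Add EGFP to your reference and check it alongside Gad2 and Slc32a1, bearing dropout in mind. The exact fraction is uncertain, so settle it in sections with anti-GFP staining and Slc17a7 in situ hybridisation. If there's no overlap, your gate is probably admitting autofluorescent cells, so reset it against a wild-type littermate.

If index sorting shows they're dimmer, a brighter gate will help, though you may lose some interneuron subtypes. Otherwise, sort about 45% more cells or switch to Vgat-Cre with a reporter. Your existing data are usable, so report the cluster separately as glutamatergic neurons and recluster the interneurons without it.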